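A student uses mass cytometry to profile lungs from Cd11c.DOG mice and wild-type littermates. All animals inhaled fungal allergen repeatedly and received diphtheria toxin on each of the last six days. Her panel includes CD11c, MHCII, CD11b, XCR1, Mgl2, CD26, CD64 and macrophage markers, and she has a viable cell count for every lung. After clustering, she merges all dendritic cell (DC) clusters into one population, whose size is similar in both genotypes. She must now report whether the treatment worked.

**Question 1. Does the merged population show that depletion failed?**

It does not. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can exceed control numbers and cancel out the loss of conventional DCs. Merging clusters adds these opposing changes together, just as a broad flow gate does. Merging only the CD11b+ clusters has the same weakness.

**Question 2. How should she reanalyse the files?**

She should separate XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs, without labelling any cluster as macrophages on CD64 alone. Each subset's count is its fraction of live events multiplied by that lung's viable cell count. Its depletion is 1 − (mean transgenic count / mean wild-type count).

**Question 3. Which findings would settle the matter?**

Losses of cDC1s and Mgl2+ cDC2s, balanced by inflammatory gains, would indicate effective but masked depletion. Persisting cDC1s, plasmacytoid DCs and alveolar macrophages would suggest failure. Evidence for the offset is confined to one strain, model and time point, so she should measure it in her own samples.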